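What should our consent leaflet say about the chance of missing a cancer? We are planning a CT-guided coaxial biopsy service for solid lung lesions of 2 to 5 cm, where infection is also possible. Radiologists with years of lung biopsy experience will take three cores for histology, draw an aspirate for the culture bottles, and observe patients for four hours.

A new service usually raises fears of a learning curve, but your operators are already experienced.

I would look at the decision to let a single specimen answer the question when two are in hand. A method that performs worse on average can still be right on the occasions when the better one is wrong. Wherever that happens, the better method alone gives more false negatives than necessary.

With your plan, expect cores to leave something like one cancer in eight undiagnosed, counting inadequate samples. About half of those could be recognised in the fluid you intend to culture. Why aspiration succeeds in these patients is unknown, and the figures rest on retrospective work at one centre with cytologists on site, so quote them as approximate.

Before printing the leaflet, add a cell block. It cannot replace cores, since it misses more by itself, but together they should miss nearer one cancer in sixteen. Take the aspirate straight from the introducer just before withdrawal, set aside what microbiology needs without fixative, and put the rest in formalin for paraffin embedding. Report cancer if either specimen shows it. Record the two results separately, so that you can check your own miss rate against final diagnoses.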